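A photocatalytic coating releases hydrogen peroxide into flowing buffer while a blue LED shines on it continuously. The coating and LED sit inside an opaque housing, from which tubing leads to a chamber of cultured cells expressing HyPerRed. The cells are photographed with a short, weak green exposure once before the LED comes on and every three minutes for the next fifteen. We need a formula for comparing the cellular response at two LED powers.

A hasty comparison of absolute brightness would mistake differences in sensor expression for differences in peroxide. To remove them, write a cell's fluorescence as F(t) = A × G(t) × B(t). Here A is its starting brightness, G is the gain from oxidation, and B is the fraction of sensor that remains unbleached. Both G and B start at 1, so dividing by the first image leaves f(t) = G(t) × B(t).

When sustained blue light strikes the cells themselves, B can fall enough to hide a rise in G. It must then be measured with the insensitive C199S probe at each intensity and divided out. Here the LED is enclosed, and only buffer reaches the cells. A handful of weak imaging exposures leaves B essentially at 1.

It follows that G(t) = F(t)/F(before), the usual fold change. Calculate it from each cell's median fluorescence, and plot the mean with its uncertainty for both powers. A higher curve indicates a greater relative peroxide response, up to the sensor's ceiling of about twofold.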